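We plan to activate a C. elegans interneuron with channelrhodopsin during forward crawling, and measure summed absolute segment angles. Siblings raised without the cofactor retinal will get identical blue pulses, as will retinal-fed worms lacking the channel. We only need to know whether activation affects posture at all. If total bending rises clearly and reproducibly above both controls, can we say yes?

Most people would worry that worms react to blue light itself, but your illuminated controls cover that.

A subtler issue is that your measure pools components, which can offset each other. Undulation and turning tend to do so, leaving the total flat despite a changed gait. Before believing a null result, one would reconstruct undulation from the first two eigenworms, the leading principal components of posture, and average its amplitude and that of the remainder separately around activation.

However, you're supposing a positive result. Offsetting may well shrink your effect, but it can't produce different totals from unchanged postures. Nor does your question depend on which kind of bending has grown.

So yes, you could conclude that activation affects posture. Keep the summed angles, compare the per-animal changes with both controls, and report an increase in total bending.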